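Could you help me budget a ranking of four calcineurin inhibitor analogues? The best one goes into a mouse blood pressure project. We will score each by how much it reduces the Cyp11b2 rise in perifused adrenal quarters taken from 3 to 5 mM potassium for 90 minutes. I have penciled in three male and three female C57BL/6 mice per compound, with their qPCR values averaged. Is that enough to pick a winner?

Fill those places with females before working out numbers. Your ranking depends on having a rise to suppress, and this potassium step gives about twofold induction in female tissue but no detectable induction in male tissue. Averaging them could shrink your window by half while adding scatter, so chance might choose your lead compound.

First pay for a vehicle-only pilot in about six eight-week-old females. Give potassium-deficient chow (under 0.02%) the night before, a customary step whose contribution has not been isolated. Stimulate one adrenal per mouse and hold its partner at 3 mM. Subtract the control's reference-normalized Ct from the stimulated gland's to get ΔΔCt, which should average near −1.

Then budget 16s²/d² mice per group for 80% power, where s is the pilot's standard deviation and d is the gap in cycles you need to resolve. If both were half a cycle, you would need sixteen. Include vehicle and 10 nM tacrolimus groups to mark full and abolished induction.

The evidence on males is thin, so give them a separate pilot if your later project needs them.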